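Double the total reads in an RNA sequencing sample, and some genes' counts fail to double. Dividing by the total therefore leaves those genes varying with sequencing depth, and can make unrelated ones seem correlated. Any correction writes its own variation into the answer unless the measurement varies in step.

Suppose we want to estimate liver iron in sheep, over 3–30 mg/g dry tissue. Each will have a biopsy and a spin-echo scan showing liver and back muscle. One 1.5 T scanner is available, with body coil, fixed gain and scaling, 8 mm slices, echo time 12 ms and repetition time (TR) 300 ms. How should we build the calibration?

Habit suggests dividing liver by muscle, but a divisor helps only by cancelling shared variation, and fixed settings leave little. Liver corresponds to the gene and muscle to total reads, although here the likely damage is scatter: a sheep with unusually bright muscle would be assigned too much iron.

In minipigs, division can add more scatter than it removes, especially at short TR and below about 34 mg/g, possibly because muscle signal is then weak. It helps only at TR 1200 ms, and slightly. For sheep this is a suspicion to test. Take the mean signal S from a vessel-free 10 × 10 mm liver region and fit ln(biopsy iron) = a + b × S. Fit the ratio likewise, predict each sheep from the others, and use plain S unless the ratio gives smaller errors.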